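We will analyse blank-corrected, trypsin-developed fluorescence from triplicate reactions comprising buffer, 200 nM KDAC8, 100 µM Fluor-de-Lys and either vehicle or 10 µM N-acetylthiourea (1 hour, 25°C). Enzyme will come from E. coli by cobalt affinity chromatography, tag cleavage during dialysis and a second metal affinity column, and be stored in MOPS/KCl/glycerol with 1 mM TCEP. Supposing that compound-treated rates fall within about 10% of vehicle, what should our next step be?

We will record that 10 µM N-acetylthiourea has no appreciable effect on KDAC8 under these conditions, and move on to a concentration series with the same enzyme preparation. A difference of about 10% is comparable to ordinary scatter in a triplicate endpoint assay, so we will report the treated-to-vehicle ratio with its confidence interval and will not call it activation or inhibition.

Purification and dialysis could leave some active sites without metal, but this would not alter that reading. Both sets of reactions draw on the same stock, and metal-free enzyme contributes no turnover to either. If half the sites were empty, for example, both rates would halve and their ratio would stay the same. The measured activity comes from the metal-containing molecules, and a severalfold stimulation of those would still be obvious. To conceal it, the compound would have to remove metal or inhibit by just enough to cancel its own activation, which is an unlikely coincidence. Occupancy would matter for an absolute turnover number, but this comparison gives us no reason to repurify or reconstitute the enzyme.

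The next experiment will therefore cover roughly 1 to 100 µM compound, as solubility allows, with matched vehicle and the same substrate concentration and timing. A response at the higher concentrations would indicate weak potency. A flat series would let us conclude that the compound does not modulate turnover of this substrate over the tested range.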